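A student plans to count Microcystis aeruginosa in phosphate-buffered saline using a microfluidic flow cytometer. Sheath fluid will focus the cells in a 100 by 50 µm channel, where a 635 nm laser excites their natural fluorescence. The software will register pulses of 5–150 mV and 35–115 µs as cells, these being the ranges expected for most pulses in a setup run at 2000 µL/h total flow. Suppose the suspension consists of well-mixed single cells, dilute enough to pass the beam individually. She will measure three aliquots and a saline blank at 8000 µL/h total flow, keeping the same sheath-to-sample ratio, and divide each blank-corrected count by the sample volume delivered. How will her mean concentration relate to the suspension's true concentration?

The setting I'd look at is the pulse-width window, because a pulse lasts as long as a cell takes to cross the beam. In a 100 by 50 µm channel, 2000 µL/h gives a mean velocity of about 0.11 m/s, and 8000 µL/h gives about 0.44 m/s. The flow stays laminar, and the unchanged sheath-to-sample ratio keeps the cells in much the same part of the channel, so they will cross about four times faster.

Pulses that lasted 35–115 µs will therefore last roughly 9–29 µs. That entire range falls below the 35 µs minimum. A cell would need to have given a pulse of at least 140 µs in the setup run to qualify now, which is beyond the expected range for most cells. Slow detector electronics could stretch some pulses back into the window, but a system that resolved 35 µs pulses is unlikely to rescue most of them.

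Pulse heights could also fall if the detector integrates or filters the shorter signal, pushing dim cells below 5 mV. That depends on the electronics and is secondary, since the width criterion already rejects most cells. The saline blank won't reveal either loss, because it contains no cells to miss, and the three aliquots will share the same bias.

Her mean will be far below the true concentration, possibly close to zero after blank correction. Dividing by the delivered volume accounts for the higher throughput but can't restore rejected events. She should either count at 2000 µL/h or reset the gates from raw pulses at 8000 µL/h, starting near 9–29 µs and checking that the sampling rate and amplitude threshold are adequate. Getting the same concentration from one suspension at both flow rates would confirm the new settings.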